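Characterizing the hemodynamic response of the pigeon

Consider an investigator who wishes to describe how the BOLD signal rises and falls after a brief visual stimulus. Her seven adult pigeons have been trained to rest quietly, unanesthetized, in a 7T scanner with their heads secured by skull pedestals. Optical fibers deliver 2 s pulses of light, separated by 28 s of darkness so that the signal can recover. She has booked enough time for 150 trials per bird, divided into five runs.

Give the bird a sip of water with every pulse, even though it has no task. Left to watch passively, a well-habituated pigeon shuts its eyes and sleeps. This is expected to weaken the mean response, and rejecting sleepy trials can leave little to average.

With ethical approval, remove water the night before and restore it after the session. Leave the lower jaw free, and confirm that the bird drinks from a receptacle at its beak tip. Using filling and emptying pumps, offer about 0.2 ml for 1 s within each pulse.

Neither movement nor reward activity justifies banning water. A rigidly held head moves only hundredths of a millimeter. Record drinking with a piezoelectric jaw sensor, and confine analysis to primary visual tissue, the entopallium. Define this region from run one, then average the detrended later trials as percent change from their 2 s baselines. Expect a peak around 5 s.

Regression cannot separate light from water when they always coincide. The advantage of rewarding is also known only from experience. Light-only and water-only trials, with the eyes monitored, help to examine both points.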